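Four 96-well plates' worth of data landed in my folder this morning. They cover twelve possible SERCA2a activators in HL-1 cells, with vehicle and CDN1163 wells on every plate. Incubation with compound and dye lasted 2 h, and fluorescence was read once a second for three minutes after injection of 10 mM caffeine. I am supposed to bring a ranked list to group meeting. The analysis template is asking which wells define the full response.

I will make vehicle my 100%. CDN1163 is tempting, but besides lifting the peak it can slow decay more than tenfold at high doses, possibly through Na⁺/Ca²⁺ exchange. Activators need not do that, and scaling to it could undervalue cleaner ones. Each well therefore gets two numbers: 100 × (peak − baseline) / its plate's mean vehicle rise, and the time from peak to halfway back down. I will rank amplitudes only at doses with near-vehicle decay and mark clearly slowed doses as confounded. The slowing is thinly documented, so I will check its size in our CDN1163 wells.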